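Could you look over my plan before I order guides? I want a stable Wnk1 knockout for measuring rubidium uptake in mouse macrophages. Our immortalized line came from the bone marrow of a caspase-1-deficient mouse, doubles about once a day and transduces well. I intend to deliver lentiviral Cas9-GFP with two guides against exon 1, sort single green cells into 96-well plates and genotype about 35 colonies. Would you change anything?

Go ahead as planned. Wnk1 nulls are hard to recover when immortalized macrophages have a working NLRP3 inflammasome, probably because ion loss triggers pyroptosis before a colony forms. That route to death requires caspase-1, which your cells already lack, so you have no reason to change the parent or use conditional deletion.

Transduce, sort and expand as usual. Roughly one clone in five should be null, depending on editing efficiency, so 35 colonies should supply several. Confirm them by sequencing and immunoblotting, and measure uptake against control clones from the same parent.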